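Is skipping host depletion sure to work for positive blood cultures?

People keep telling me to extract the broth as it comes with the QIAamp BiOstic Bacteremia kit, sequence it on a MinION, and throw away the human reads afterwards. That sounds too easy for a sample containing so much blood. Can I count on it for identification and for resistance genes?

For identifying bacteria and fungi, yes, given BACT/ALERT bottles extracted within 28 hours of flagging and rapid libraries on R10.4.1 flow cells. Other bottle systems need a pilot with several of your own positives.

Despite all that blood, roughly two bases in three are typically microbial. Depletion could at best lift your useful output by some 60%, and it can backfire. MolYsis and QIAamp DNA Microbiome are known to give weak, contaminated extracts and no usable sequence in one lab's hands, although that may not be universal.

For resistance genes, it is also yes once you reach about 25-fold coverage. With a dozen samples per flow cell, allow 15–20 hours for E. coli or Klebsiella pneumoniae. Pneumococci, fungi and Flongle runs generally remain too shallow at 20 hours, and whether depletion would help them is an open question.

Go ahead with 1–1.5 mL of untreated broth in BiOstic, filter with NoHuman, and pool fewer samples or run longer when you need more depth.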